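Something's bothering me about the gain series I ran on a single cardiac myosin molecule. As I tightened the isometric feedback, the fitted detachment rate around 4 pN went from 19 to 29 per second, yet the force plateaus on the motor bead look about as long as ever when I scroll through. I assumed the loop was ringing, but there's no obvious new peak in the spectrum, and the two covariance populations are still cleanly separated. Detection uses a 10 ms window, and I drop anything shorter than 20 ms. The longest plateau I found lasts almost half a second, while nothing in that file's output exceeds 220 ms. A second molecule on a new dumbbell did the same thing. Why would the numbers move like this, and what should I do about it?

Your detector is almost certainly chopping long attachments into pieces at high gain. A half-second plateau in a file with no event over 220 ms has been split or rejected. Under feedback, covariance can reach the unbound peak for a few milliseconds while myosin stays bound. The cause is uncertain, but about ten extra false detachments per second at high gain would explain your shift. That needs no ringing, and brief excursions barely change the histogram. Your 20 ms cutoff drops short fragments but never rejoins long ones.

Overlay the picks, covariance and both bead signals on that longest plateau. Several picks across steady force point to splitting. If force instead heads toward baseline and free dumbbell fluctuations return in the gaps, you have real rebinding that your eye merges. If there are no picks, check your rejection rules.

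For splitting, merge across a gap only if it is shorter than twice the window (20 ms for you) and motor-bead force doesn't return to baseline. Duration alone would also merge real rebindings. Apply the duration cutoff afterward and remeasure forces, since early fragments may have had their baselines taken under load. The gap limit is a working rule, so vary it and check that the rate levels off. Inspect merges near zero force and at low gain, where slow unloading can hide a real detachment.

Then reanalyze both molecules, comparing at matched force. The rates should converge across gains, possibly below 19 per second if that was inflated too. If they don't, time detachments from the force drop, and use the lowest gain that holds position adequately.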